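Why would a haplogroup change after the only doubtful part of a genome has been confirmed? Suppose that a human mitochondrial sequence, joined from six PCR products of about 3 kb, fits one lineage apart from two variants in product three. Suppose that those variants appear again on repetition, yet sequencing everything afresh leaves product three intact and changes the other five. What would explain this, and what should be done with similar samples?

The first assembly was a laboratory mosaic. Product three matched the stock, and the other five came from different DNA. Because those five supplied most of the markers, they set the haplogroup and made the correct product look abnormal. Its variants repeated because they really were in the sample.

The likely source of the other DNA is confusion with another sample in the series, but this is unproven, and the pattern does not identify a tube or handling step. Ordinarily it is the odd product that is wrong. How often the reverse occurs remains unsettled.

Work through similar samples as follows.

1. Find two lineages that jointly explain the variants, and locate each extra or missing variant on its product.
2. Assign 3 points to most coding transversions and indels, 2 to ordinary coding transitions and spacer indels, 1 to most coding hotspots and ordinary control-region changes, and 0.5 to control-region hotspots. Unstable control-region repeat lengths get none.
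3. Sum the conflicts with each lineage, omitting private variants, and use the lower sum. Reaching 6 is strong evidence of a mosaic, though sequencing artifacts can do the same. Consider following up from 3, since a wrong majority can fall short of 6. The false-alarm rate at that lower threshold is not established.
4. Examine the raw reads shared by the odd product and its neighbors. Opposing calls at lineage markers suggest separate templates.
5. Re-amplify the odd product from stock, with a blank, and read all of it, including the overlaps.
6. Re-amplify and sequence one diagnostic segment of the majority from stock too. This step is essential, because overlaps may carry no markers and the odd product cannot vouch for the rest.

Replace the odd product if it alone proves wrong. If the fresh data disagree with the majority, resequence the complete genome and assign its haplogroup from the new reads.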